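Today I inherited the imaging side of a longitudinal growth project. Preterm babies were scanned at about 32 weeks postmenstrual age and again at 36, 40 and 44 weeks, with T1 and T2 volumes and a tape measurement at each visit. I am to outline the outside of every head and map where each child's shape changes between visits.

My most important decision is to leave T2 out of the scalp fit at every visit. I had considered keeping it for the later scans, but it can degrade Betsurf throughout this age range, roughly doubling the error. Once I subtract visits, a local fitting mistake will look like growth.

After excluding clipped or distorted outlines, I'll split each T1 histogram where w0 × w1 × (m0 − m1)² peaks. The w terms are the proportions of dark and bright voxels, and the m terms are their average intensities. Filling axially, coronally and sagittally gives me a solid head whose one-voxel shell is the scalp.

This should produce milder worst-case errors than even T1-only Betsurf, which I'll run alongside it. I can't assume that a thinly supported ranking transfers to our scanner, so I'll hand-trace three heads per visit age and get two retraced. I'll plot the mean, 95th percentile and maximum of the two-way boundary distances against age, preferring smaller tails when means agree. Finally, I'll check circumferences against the tape for any consistent offset.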